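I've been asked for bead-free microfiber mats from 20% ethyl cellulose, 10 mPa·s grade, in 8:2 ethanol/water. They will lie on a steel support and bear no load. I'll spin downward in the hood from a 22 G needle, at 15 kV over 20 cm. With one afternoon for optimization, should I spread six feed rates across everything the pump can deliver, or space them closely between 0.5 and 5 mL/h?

These mats tear easily, but on a steel support that hardly matters. What bothers me is that a narrow search assumes there is only one good region, with everything beyond its edge getting steadily worse. When a setting changes the balance between competing processes, a bad stretch can separate two workable ones.

Here the competition is probably between fresh solution arriving and the tip drying out. On the close grid I'd be choosing among beaded mats and clogging needles, and might decide that the formulation was at fault. Even extending to 10 mL/h would only make things look worse. Yet this solution spins steadily from a plain needle at 100–150 mL/h. Where I'd instinctively expect splatter, it gives porous, bead-free fibers about 6 μm wide, more uniform than those at 1 mL/h.

So I'll go wide, with 1, 10, 30, 60, 100 and 150 mL/h for ten minutes each, which needs about 60 mL. I'll keep going through the sputtering middle, and expect the cone to retreat into the needle near the top. After vacuum-drying and electron microscopy, I'll repeat the fastest setting that gives steady jetting and separate fibers without beads.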